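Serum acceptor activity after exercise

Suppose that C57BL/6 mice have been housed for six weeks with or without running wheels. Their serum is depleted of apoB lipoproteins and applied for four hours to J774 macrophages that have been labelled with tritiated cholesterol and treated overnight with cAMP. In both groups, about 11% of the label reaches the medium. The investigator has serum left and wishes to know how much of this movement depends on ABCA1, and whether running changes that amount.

The serum comes from mice, so expect only about 1 of those 11 percentage points, within a range of 0-2, to depend on ABCA1. The substantial share familiar from human serum would be a severalfold overestimate. Mature HDL collects cholesterol mainly by other routes, and matching totals can therefore conceal different ABCA1 activities.

To isolate the component, incubate labelled cells with and without 0.3 mM cpt-cAMP for 16-18 hours. Apply every depleted serum at 2.8% to both sets for four hours, at least in triplicate. Calculate efflux as 100 × medium counts / (medium + cell counts), and remove each condition's serum-free blank. The treated value minus the untreated value is the ABCA1 proxy. Report it beside both totals, retain negative values, and compare running and sedentary groups with mice as replicates. Lipid-free apoA-I, whose efflux should rise severalfold with cAMP, confirms induction when serum differences approach zero.

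The expected range rests on limited evidence, so the investigator's own paired wells take precedence.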